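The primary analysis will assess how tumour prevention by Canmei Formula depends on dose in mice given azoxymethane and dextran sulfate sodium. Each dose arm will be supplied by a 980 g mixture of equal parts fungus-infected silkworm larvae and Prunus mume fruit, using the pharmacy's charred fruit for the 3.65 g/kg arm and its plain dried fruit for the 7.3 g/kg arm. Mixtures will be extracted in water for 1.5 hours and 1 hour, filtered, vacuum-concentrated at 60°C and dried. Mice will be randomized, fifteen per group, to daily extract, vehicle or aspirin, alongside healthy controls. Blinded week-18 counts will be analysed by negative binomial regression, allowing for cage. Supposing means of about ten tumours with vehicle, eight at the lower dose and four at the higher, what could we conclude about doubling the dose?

We could not conclude that doubling the dose improves prevention, because the two arms differ in preparation as well as amount. The lower dose contains charred Prunus mume and the higher dose contains plain dried fruit.

Charring drives off or decomposes part of the fruit's organic acids and other heat-sensitive constituents, creates new products and changes how much dissolves in water. The fruit makes up half of each mixture, so this is a substantial change, and identical extraction will not undo it. Four tumours versus eight could reflect the larger dose, greater activity of the uncharred fruit, or both. Every low-dose mouse receives one preparation and every high-dose mouse the other, so neither randomization nor the regression can separate these effects.

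Each arm can still be compared with vehicle. The means would correspond to about 20% fewer tumours with the charred preparation at 3.65 g/kg and 60% fewer with the plain preparation at 7.3 g/kg. Both will be reported with confidence intervals, and the smaller reduction may well be indistinguishable from no effect with fifteen mice per group.

To answer the dose question, the design should be amended before dosing so that both arms come from one pooled extract, made with a single form and lot of fruit and given in equal volumes. If charring is also of interest, both preparations should be tested at both doses.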